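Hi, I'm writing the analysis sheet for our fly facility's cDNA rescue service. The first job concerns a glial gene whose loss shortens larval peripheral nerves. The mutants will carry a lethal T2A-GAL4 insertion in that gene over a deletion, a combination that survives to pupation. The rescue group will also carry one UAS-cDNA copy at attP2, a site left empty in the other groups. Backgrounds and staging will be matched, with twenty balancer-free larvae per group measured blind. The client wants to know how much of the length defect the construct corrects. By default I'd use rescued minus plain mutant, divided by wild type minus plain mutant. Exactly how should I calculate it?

Let's call the mean lengths W for wild type, M for plain mutant and R for rescued. The defect is W − M and the recovery is R − M, so the ratio answers the client's question provided M is the right baseline.

We might worry that GAL4 itself affects the nerves, but both mutant groups carry the same driver over the same deletion, so it is already in the baseline. Backgrounds and staging are matched, balancers are excluded, and survival to pupation leaves little room for measuring only unusually healthy larvae. The occupied attP2 site does differ, but a single insertion at this standard landing site is an unlikely cause of longer nerves.

Next we consider leaky expression, since the UAS-cDNA might restore some length without GAL4. That would matter if we were asked how much rescue depends on the driver, or which cells need the gene. Here we are asked how much the construct corrects, and any correction from leak belongs in that total. Subtracting a UAS-only effect would remove part of what we want to measure.

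That leaves the statistics. Nerves from one larva aren't independent, so we take one value per animal, using the same nerve or the average of the same set, and form each group mean from those twenty values. Because M appears in both numerator and denominator, we get the 95% interval by resampling larvae within each group and recomputing the whole ratio each time. A defect small relative to the scatter will show up as a very wide interval.

So we keep your default: percentage corrected = 100 × (R − M)/(W − M), reported with its interval and the three means, without clipping at 0 or 100%. There is little risk of it misrepresenting the construct's effect, and no extra group is needed.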